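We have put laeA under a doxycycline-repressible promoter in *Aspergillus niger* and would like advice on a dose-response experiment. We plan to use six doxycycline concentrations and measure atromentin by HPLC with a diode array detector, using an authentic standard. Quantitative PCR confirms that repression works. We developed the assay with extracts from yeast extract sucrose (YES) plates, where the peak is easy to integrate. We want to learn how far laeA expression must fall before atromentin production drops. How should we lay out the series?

Before spacing the doses, move the assay to Czapek yeast autolysate (CYA) agar. Atromentin requires LaeA there, but on YES it is made even when LaeA is absent, as are asperrubrol and JBIR86. You could achieve excellent repression on YES and never find a threshold. The bypass occurs in the fungus, so it affects a diode array measurement just as it would mass spectrometry.

First, establish the two extremes on CYA with the unmodified parent and a full deletion, grown for a week at 25 °C without light. Proceed if the parent gives a quantifiable peak and the deletion loses it. This behavior is documented in only one lineage, so try leaner agar if your deletion keeps the peak. Stay with plates, since atromentin may not be detectable in liquid culture.

Next, run replicate CYA plates across your doses, including zero, alongside the parent with and without doxycycline. Measure laeA transcript, atromentin and pH at each dose, because declining acidification could contribute to the response. Plot atromentin against measured expression, and report the threshold as applying to CYA.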